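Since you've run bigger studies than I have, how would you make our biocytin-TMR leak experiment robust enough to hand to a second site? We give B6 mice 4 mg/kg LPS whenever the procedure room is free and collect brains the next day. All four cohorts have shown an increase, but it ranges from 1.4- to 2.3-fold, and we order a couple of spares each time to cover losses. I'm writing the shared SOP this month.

I'd fix the timing first. Four positive cohorts out of four is a good foundation, and 1.4- to 2.3-fold is an unsurprising spread, but injecting whenever the room is free varies both circadian sensitivity and the collection interval. Book a slot, ideally one hour after lights-off under red light, since morning dosing can give less leak. Stagger injections so each brain is collected at 24 hours, give or take 30 minutes.

Share one LPS lot in single-use aliquots, and specify substrain, sex, age, route, light cycle and room temperature. Lock down your tracer dose, circulation time (typically 30 minutes), perfusion, brain regions and imaging settings. Collect terminal plasma, because sick mice clear tracer more slowly. Randomize, include saline controls in every cohort, and analyze blind with cohort as a block.

Those spares deserve attention, since losing the sickest mice biases the result and mortality may be higher elsewhere. Write in warming, fluids, temperature checks and humane endpoints, and report every loss. Simply lowering a single dose may lose the signal, so with approval, pilot 2 mg/kg i.p. on two consecutive evenings, collecting 24 hours after the second. This can give consistent leak with fewer deaths, but may not hold in every lab or for biocytin-TMR, so compare signal and survival with your current dose before finalizing the SOP. If it fails, try dosing at 0, 6 and 24 hours with collection at 28, starting around 1 mg/kg per injection.

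Have the second site qualify with about six mice per group against an agreed criterion, and swap sections to separate imaging differences from biology. Power the main study on the 1.4-fold effect.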